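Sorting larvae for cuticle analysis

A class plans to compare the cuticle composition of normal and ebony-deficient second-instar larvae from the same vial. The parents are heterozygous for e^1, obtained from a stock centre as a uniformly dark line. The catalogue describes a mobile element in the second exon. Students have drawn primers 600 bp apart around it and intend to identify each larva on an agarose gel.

The dark colour supports a defect in ebony, but only the catalogue places it between these primers. In practice, e^1 may give a normal-sized product there, making mutant larvae appear wild type. Reports disagree, so amplify from dark adults first and abandon these primers if the 600 bp band appears.

A sounder choice is e^11, whose deletion removes about 500 bp. Find its breakpoints and design a surrounding 1,000 bp amplicon. Homozygotes then give about 500 bp, and heterozygotes give both sizes. This allele yields no detectable Ebony protein, although its mRNA is elevated.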